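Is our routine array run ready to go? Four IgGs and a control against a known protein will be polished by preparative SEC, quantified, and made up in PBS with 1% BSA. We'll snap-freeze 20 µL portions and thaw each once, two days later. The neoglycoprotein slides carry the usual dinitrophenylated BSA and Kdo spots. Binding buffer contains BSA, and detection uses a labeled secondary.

Albumin interference is the usual concern, but your binding buffer already contains it.

Freezing a protein before testing its specificity can introduce binding, probably through partial unfolding or aggregation. For IgG in PBS alone, that can mean selective-looking false hits behind a normal SEC trace. The risk is greatest when nothing protects the antibody and cycles accumulate.

Your samples will contain 1% BSA before their single freeze, which is a condition known to reduce these artifacts substantially. Go ahead as written, with no further additive or extra run. Store the portions at −80 °C, thaw them in water, and read your control and usual indicator spots as you normally would.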